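A receptor blocker that barely outperforms its control looks like a bad blocker. With the immune inhibitor IRS661, that can be a misreading. Its "inactive" control DNA, which can stimulate cells at lower doses, inhibits their response at high ones. In general, whatever effect a comparator shares with a treatment gets left out of the treatment's score.

Try applying this to a plan.

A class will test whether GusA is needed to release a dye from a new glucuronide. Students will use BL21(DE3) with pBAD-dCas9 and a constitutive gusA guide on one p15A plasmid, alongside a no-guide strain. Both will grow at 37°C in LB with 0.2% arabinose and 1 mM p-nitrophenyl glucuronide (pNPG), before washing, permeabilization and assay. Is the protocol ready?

Notice that no reference escapes the induction treatment, so any inhibition it causes will go unseen.

| Role | Immune assay | Class experiment |
|---|---|---|
| Intended inhibitor | IRS661 | Guided dCas9 |
| Reference | High-dose control DNA | No guide, with arabinose |
| Reference's own effect | Less cytokine | Less GusA |

At 0.2%, arabinose suppresses GusA, probably through catabolite repression. Students could get two pale tubes, and decide that the enzyme has little to do with the dye.

The remedies differ. Immunologists can try another control strand, but a different control plasmid would still sit in arabinose. Take the sugar out of the standard protocol, since this construct's basal dCas9 is enough for about 100-fold knockdown with a good guide. Before class, grow both strains for three hours in selective LB with 1 mM pNPG, plus a no-guide culture lacking pNPG. Proceed once pNPG raises control activity roughly 100-fold and the guide brings it most of the way back.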